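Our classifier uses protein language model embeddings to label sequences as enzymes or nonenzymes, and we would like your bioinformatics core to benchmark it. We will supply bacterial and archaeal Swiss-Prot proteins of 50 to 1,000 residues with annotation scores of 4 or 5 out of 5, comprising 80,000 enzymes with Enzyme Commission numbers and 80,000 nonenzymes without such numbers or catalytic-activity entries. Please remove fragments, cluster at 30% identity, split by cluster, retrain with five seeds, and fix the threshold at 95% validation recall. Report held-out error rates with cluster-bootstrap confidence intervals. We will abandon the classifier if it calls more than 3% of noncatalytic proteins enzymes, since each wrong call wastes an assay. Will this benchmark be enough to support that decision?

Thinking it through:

The decision rests on the false-positive rate, so we need to know what ends up in the negative class. Proteins enter it because two annotations are absent, which does not establish that they lack catalytic activity. A score of 4 or 5 reflects how richly an entry is annotated overall. Well-described nucleases, transposases, GTPases and peptidases can still have their activity recorded only in function text, keywords or Gene Ontology terms, and our filter would admit them as nonenzymes.

Removing fragments and clustering will leave those labels untouched. Splitting at 30% identity does limit leakage from close relatives. Remote homologs will still cross the split, but new proteins also have remote relatives, so that is acceptable. Sampling noise looks manageable too. If we hold out a tenth, 8,000 negatives give a 95% interval of about 0.4 percentage points either side of 3%. Clustering widens that, and the bootstrap will show by how much.

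At scoring, however, the hidden enzymes count against the classifier whenever it recognizes them. Suppose they make up 2% of the negatives and are detected at our 95% recall. They contribute 1.9 points, so a true false-positive rate of 1.5% reads as about 3.4%. We would abandon a good classifier for calls that would have yielded successful assays. We do not know the actual contamination, but that level is plausible, and every seed and bootstrap sample inherits it.

As it stands, then, the benchmark cannot safely justify abandonment, and we are fairly sure the risk is large enough to matter at a 3% cutoff. We should run it with one addition, having curators review a few hundred randomly chosen apparent false positives, mixed with other negatives to conceal the predictions, for independent evidence of catalysis. We would then correct the rate and its interval, and abandon the classifier only if confirmed noncatalytic proteins still put it above 3%.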